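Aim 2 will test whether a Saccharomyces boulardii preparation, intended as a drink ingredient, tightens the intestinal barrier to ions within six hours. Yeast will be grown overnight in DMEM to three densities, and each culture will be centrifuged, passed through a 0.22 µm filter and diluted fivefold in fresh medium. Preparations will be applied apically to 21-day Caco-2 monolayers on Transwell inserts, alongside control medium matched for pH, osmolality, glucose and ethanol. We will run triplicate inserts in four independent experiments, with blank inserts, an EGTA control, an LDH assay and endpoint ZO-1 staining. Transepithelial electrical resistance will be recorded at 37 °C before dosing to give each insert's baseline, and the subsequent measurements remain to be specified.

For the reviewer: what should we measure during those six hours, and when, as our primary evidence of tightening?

The aim concerns the barrier to ions, and electrical resistance measures how readily ions cross a monolayer. Mature Caco-2 cells on inserts are well suited to that measurement. A tracer such as fluorescent dextran would report on the passage of much larger molecules and could remain unchanged despite a real fall in ion permeability.

I considered whether a yeast preparation would make resistance misleading. Live yeast could settle on the cells or acidify the medium during recording, but centrifugation and filtration remove them. Spent medium could alter conductivity or stress the cells, but this material is made in DMEM, diluted fivefold and compared with medium matched for pH, osmolality, glucose and ethanol. Blank inserts cover the remaining contribution of the solution. LDH will flag toxicity, and EGTA will show that the resistance depends on intact junctions.

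Resistance also includes a route through the cells, so a yeast product that reduced chloride channel activity could raise it without changing the junctions. That would limit a claim about junctional mechanism, but the stated aim is reduced passage of ions across the epithelium, and it needs no further assay.

Timing matters because changing the medium disturbs resistance briefly, while an endpoint alone could miss a transient response. Hourly readings should capture the course of the effect, and the matched controls will undergo the same disturbance.

I am confident that transepithelial resistance is the right primary measure. Record it at 30 minutes and then hourly from one to six hours, at 37 °C as for the baseline. Subtract the blank, multiply by membrane area and express each insert relative to its own baseline, reporting the absolute values too. Use the area under that curve against matched control medium as the primary comparison, averaging triplicates so that the four experiments are the replicates. A rise above both baseline and control, particularly one graded with yeast density, would support tightening. The aim should proceed on that basis.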